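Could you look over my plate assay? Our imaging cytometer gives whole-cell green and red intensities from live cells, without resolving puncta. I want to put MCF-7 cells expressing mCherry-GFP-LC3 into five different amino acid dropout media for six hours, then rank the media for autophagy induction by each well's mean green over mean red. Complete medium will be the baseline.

Whole-cell imaging faces the same arithmetic as flow, where six-hour starvation dims MCF-7 cells nearly equally in both colours and leaves their quotient little changed. Not every lab finds this, so begin with complete-medium and starved wells, each with and without bafilomycin A1. Should red hold steady, proceed as planned. Should it fall enough to mask the response, and bafilomycin stop that fall, add matching wells of mCherry-GFP cells without LC3 as a reasonable correction. For each colour, divide the LC3 line's fraction of baseline signal by the other line's and subtract from one. Then rank the media on green loss and red loss separately.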